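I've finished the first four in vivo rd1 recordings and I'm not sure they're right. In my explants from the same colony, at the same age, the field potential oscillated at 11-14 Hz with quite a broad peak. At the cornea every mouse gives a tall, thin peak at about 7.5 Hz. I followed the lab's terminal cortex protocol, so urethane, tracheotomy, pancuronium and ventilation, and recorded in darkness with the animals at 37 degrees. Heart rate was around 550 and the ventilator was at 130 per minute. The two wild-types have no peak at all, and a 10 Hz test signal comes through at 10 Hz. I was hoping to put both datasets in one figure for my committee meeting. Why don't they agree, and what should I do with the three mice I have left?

The recordings look sound, and urethane is very likely the cause. It slows and sharpens the rd1 rhythm into a tall peak near 7 to 8 Hz, probably by acting on the circuit that generates it, and your explants never saw it. The flat wild-types and test signal argue against a rig artefact, and 7.5 Hz matches neither the heartbeat (9.2 Hz) nor the nearest ventilator harmonics (6.5 and 8.7 Hz).

Next likeliest is a real difference between preparations, since isolation, medium and bath temperature all affect the rhythm. Pancuronium and ventilation do not themselves cause this shift.

I wouldn't repeat the same protocol on the last three. With the changes covered by your animal approval, I would do this:

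1. Record each mouse under ketamine/xylazine (about 100 and 10 mg/kg), breathing spontaneously, without pancuronium. Keep darkness and 37 degrees, and collect 20 to 30 minutes. Expect a lower, broader peak at about 10 to 15 Hz, much like your explants. Leave out diazepam, which nearly abolishes the rhythm, and avoid isoflurane and barbiturates, which also enhance GABA-A inhibition and may suppress it.
2. After a few days of recovery, record the same mice under your terminal urethane protocol. A broad, faster peak that becomes 7.5 Hz before you give pancuronium confirms the anaesthetic as the cause.
3. Take the retinas afterwards, wash thoroughly, and record before, during and after about 10 mM urethane. Reversible slowing would show a direct retinal action. If you can spare any other rd1 tissue, you can do this without waiting for the mice.

If the peak stays at 7.5 Hz under both anaesthetics and bath urethane does nothing, check the temperature at the explant itself and treat it as a preparation difference.

You can still make the figure. Use adjacent panels labelled with their conditions, normalise the power, and use identical spectral windows, since window length affects peak width. Show peak frequency and width for each animal. Make ketamine/xylazine the main comparison with your explants, and keep the urethane recordings as a separate group, without pooling them. They show that the oscillation is present in vivo, but shouldn't be used for its natural frequency or width.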